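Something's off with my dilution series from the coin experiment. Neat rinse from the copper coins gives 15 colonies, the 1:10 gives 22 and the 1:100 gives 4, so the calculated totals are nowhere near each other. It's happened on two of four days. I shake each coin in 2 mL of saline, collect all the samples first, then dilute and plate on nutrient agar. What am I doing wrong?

You're most likely carrying dissolved copper over in the rinse. Saline doesn't neutralise it, so it can keep acting on injured cells on the neat plate, while dilution relieves the effect. Your 1:10 predicts about 220 colonies from the neat, so the 15 is the odd one out. The 22 and 4 agree within counting noise.

Collecting everything first adds to the trouble, because cells keep dying in the rinse, and variable waits could explain why only some days go wrong. Shake each coin in 2 mL of Dey-Engley neutralising broth for a fixed minute, remove the coin, then dilute and plate in duplicate before starting the next.

To confirm it, add about 100 CFU of a lab strain per plating volume to filter-sterilised coin rinse, fresh saline and a filtered Dey-Engley coin rinse. Plate immediately and after your usual wait. Low counts only in the saline coin rinse implicate copper, and Dey-Engley should match the fresh saline. If it falls short, use 10 mL per coin and membrane filter, rinsing the filter before plating.

If there's no inhibition, suspect clumps breaking up during dilution or uneven mixing. Add 0.05% Tween 80, vortex before each transfer and change tips every step.

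For the existing data, the 1:10 is your best estimate, but treat it as a minimum, even on the days that looked consistent.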